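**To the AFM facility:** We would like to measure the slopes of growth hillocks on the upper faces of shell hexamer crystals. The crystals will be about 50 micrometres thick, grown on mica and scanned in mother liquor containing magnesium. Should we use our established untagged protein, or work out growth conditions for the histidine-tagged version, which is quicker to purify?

**Reply:** Whenever someone wants the contours of a protein assembly on a solid support, we ask whether attachment could reshape it. Single sheets of untagged shell protein can lie flat on mica with magnesium, probably because adhesion overcomes their weak tendency to curve. A flexible tag is useful there.

For that to happen, however, the layer being measured must be thin enough to bend and close enough to feel the support. Yours sits on thousands of molecular layers of crystal and has no contact with the mica, which cannot pull its hillocks flat.

Use the untagged protein and your established conditions. Bring the crystals in their mother liquor, and we'll take cross-sections of the hillocks as usual.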